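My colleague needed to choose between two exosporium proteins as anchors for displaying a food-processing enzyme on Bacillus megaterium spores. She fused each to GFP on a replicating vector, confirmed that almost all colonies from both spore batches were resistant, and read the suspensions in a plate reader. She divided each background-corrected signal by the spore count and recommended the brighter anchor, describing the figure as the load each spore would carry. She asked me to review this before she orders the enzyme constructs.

The recommendation is premature, because her figure averages over spores that may carry no visible fusion. With plasmid expression, a sizable dark population can remain even when more than 99% of spores keep the marker. Her brighter batch could contain a few heavily loaded spores or many modestly loaded ones, and the plates cannot distinguish these cases.

She should outline about 300 spores per batch in brightfield and then classify them against untagged spores. The labeled fraction is p = positives / n, with standard error sqrt(p(1 − p)/n), where n is the number classified. Dividing her average signal by p estimates the signal per labeled spore, assuming dark spores contribute only background. She should report both quantities from independent batches.

If the product needs enzyme on nearly every spore, she should compare the anchors as single-copy chromosomal fusions. She can expect less brightness, with coverage of around 90% or more. The size of the plasmid shortfall is poorly documented and its cause is unsettled, so only her own counts can supply a correction.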